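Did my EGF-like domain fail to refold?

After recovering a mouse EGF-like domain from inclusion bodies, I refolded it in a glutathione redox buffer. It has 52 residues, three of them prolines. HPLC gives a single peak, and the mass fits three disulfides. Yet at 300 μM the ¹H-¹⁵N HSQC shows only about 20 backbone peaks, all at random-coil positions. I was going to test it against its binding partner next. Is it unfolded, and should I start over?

Keep that batch for now. You expect 48 peaks (length minus prolines minus one), and overlap may not explain the whole gap. Folded domains that stick together lose their core signals through broadening, leaving what looks like random coil. Your HPLC and mass checks would usually miss this.

Make a 20 μM aliquot and repeat the HSQC with many more scans. Next, titrate CHAPS into that same tube up to roughly 10 mM, with pH and temperature matched. Contour low and choose the lowest dose giving close to 48 peaks. Plenty of new dispersed signals suggest it folded, though they cannot certify the disulfide pairing. Suspect scrambling if nearly all the peaks are sharp but remain central. These amounts rest on sparse evidence, so adjust them and check size on a gel filtration column.

CHAPS might suppress binding, so also add a slight excess of unlabeled domain to ¹⁵N-labeled partner in plain buffer. Watch for signal loss as well as shifts, include a nonbinding domain, and confirm by comparing affinities of constructs that include or omit yours.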